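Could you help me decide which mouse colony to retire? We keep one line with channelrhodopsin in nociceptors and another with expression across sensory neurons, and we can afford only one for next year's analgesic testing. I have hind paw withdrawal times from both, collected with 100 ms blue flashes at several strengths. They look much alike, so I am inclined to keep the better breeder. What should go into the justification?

Before retiring either colony, test both under slowly rising light. A flash makes afferents fire together, and lines that respond alike to that volley can behave very differently when activation builds gradually. Your records therefore cannot establish that the colonies are interchangeable.

Mount the source, fix the spot size, and program I(t) = Imax × t/(15 s), stopping at withdrawal. Pilot a shared Imax that makes the quicker line respond in roughly 1–2 s. Give every mouse at least seven ramps, counterbalanced with flashes, starting with rests of at least two minutes. Run opsin-negative animals through the full ramp to exclude heating.

Calculate each mouse's median ramp latency and coefficient of variation (SD/mean), then compare colonies with mice as the replicates. Retain nonresponses as censored at 15 s and report their frequency. Variability bears directly on your choice, since an animal that alternates between prompt and late withdrawal makes drug effects harder to detect.

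Evidence for this approach is limited, and your lines may agree under both waveforms. If so, breeding performance is a reasonable tiebreaker.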